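**Handout: What caused the effect?**

A neuroscientist who finds a protein beyond the pathway engineered to make it naturally assumes that the protein spread. But when it kills that pathway, dying nerve endings may be releasing the gene's delivery vector, letting neighbouring cells make their own.

Likewise, cells that die in fluid from a bacterial culture seem to reveal a harmful secretion, although unused broth alone can kill a sensitive line. In each case, injury from the procedure can imitate the phenomenon sought.

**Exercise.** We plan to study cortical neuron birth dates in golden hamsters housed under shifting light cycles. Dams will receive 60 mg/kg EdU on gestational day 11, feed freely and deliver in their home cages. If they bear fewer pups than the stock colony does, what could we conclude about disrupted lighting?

**Solution.** Only the experimental animals carry a long-lasting tracer, and any damage it accumulates will be added to the effect of interest. EdU occupies the broth's position, and lighting that of the supposed secretion. Small litters could therefore overstate the harm of shifting light, or suggest harm where there is none.

Rats can bear fewer pups after a single dose above about 25 mg/kg, probably because dividing cells are injured. At 10 to 25 mg/kg, their litters stay near normal and neurons remain clearly marked. Hamsters may differ, so test those lower doses against vehicle under ordinary lighting before adding animals. Select one that preserves births and labelling, then give it under both lighting schedules.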